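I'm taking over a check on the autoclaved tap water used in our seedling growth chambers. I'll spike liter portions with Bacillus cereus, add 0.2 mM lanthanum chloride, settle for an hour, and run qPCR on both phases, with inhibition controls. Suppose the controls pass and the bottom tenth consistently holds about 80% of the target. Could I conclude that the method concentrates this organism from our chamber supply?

Inhibition could distort the ratio, but passing controls would dispose of that.

A success in sterilized material makes me ask whether it stands in for something chemically different. Lanthanum can perform well after autoclaving and fail in fresh tap water, probably for want of alkalinity, and there it needs 20 mM bicarbonate beforehand.

For that to mislead me, the real samples would have to be unautoclaved. Our supply is autoclaved, so I'd be testing the very water I care about, under conditions where lanthanum alone commonly works. I could conclude that it gives about eightfold enrichment of this species at this spike level, and I'll run it as written.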